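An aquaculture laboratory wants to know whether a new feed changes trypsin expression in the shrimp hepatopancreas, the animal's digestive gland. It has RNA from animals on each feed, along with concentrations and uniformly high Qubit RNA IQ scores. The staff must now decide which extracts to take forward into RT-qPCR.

Select extracts by electrophoresis, requiring similarly sharp ribosomal bands without smearing in both groups. Digestive tissue releases RNases, which shorten RNA. PCR needs unbroken template between its primers, so fragmentation delays amplification. Electrophoresis measures length and therefore reveals the damage. IQ measures dye binding, which folded fragments might retain, although that explanation is untested. Hence a good score need not mean usable template. The limited evidence concerns neonatal pig islets, presumed degraded on culture days 0 and 1. Trust IQ in shrimp only once it tracks electrophoresis and Ct from intact to destroyed RNA.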